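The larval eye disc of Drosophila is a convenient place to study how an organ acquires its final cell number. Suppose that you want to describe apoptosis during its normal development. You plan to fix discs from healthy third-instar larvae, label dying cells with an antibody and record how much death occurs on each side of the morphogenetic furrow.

Most people reach first for anti-cleaved Caspase-3. This antibody can label induced death brightly yet miss baseline death, so a good positive control does not establish adequate sensitivity. Anti-cleaved Dcp-1 can reveal a band just anterior to the furrow where Caspase-3 shows almost nothing. That contrast has been judged only by eye, and some laboratories see hardly any Dcp-1 in normal discs, so test your own material.

Stain sibling discs with Cell Signaling anti-cleaved Dcp-1 (Asp216, 1:200) or anti-cleaved Caspase-3 (D175, 1:500), keeping them separate because both are rabbit antibodies. Include induced-death controls. On confocal maximum projections, measure the Dcp-1-positive fraction of the anterior region with constant settings and threshold.

Confirm any band by driving reaper/hid/grim RNAi with optix-GAL4. This nearly removes baseline signal relative to driver-only controls. It also makes adult eyes larger and more variable, which shows that this death matters.

If only Dcp-1 reveals a confirmed band, use it. If neither marker shows signal and the positive controls work, report that little apoptosis was detected with these markers.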